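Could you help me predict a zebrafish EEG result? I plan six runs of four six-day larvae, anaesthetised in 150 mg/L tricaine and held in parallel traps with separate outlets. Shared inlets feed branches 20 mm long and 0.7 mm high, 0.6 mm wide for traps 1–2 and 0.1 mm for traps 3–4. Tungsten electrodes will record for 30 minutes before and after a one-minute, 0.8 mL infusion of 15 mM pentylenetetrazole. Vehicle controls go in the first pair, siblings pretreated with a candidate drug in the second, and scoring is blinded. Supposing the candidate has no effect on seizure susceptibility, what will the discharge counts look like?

Each larva first spends half an hour in tricaine, which blocks sodium channels and may dampen discharges. That could lower counts throughout, but would not by itself separate your groups.

Their experiences diverge when the infusion starts. The branches share an inlet, and flow through a narrow slit scales roughly with the cube of its smaller dimension. Treating yours as rectangular ducts, I estimate that the narrow branches have roughly 115 times the resistance of the wide ones. Assuming similar outlet pressures and little downstream resistance, each control receives nearly 400 µL, while each pretreated larva receives only about 3.5 µL.

A control is therefore bathed in essentially 15 mM pentylenetetrazole within seconds and absorbs it throughout the recording. Its pretreated sibling first receives the 1.4 µL of old medium in its branch, then at most about 2 µL of convulsant, diluted into the fluid around it. Even a 10 µL trap would leave it at only roughly 3 mM. Once the pump stops, diffusion covers just a millimetre or two in 30 minutes, so the dose cannot catch up along a 20 mm branch.

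Expect discharges to rise in traps 1–2, with fewer and later events, possibly near baseline, in traps 3–4. Your inactive candidate will look anticonvulsant across all six runs because treatment is tied to convulsant delivery. Match the branch dimensions or feed each trap separately, confirm equal arrival and concentration with a dye, and rotate both treatments through all positions.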